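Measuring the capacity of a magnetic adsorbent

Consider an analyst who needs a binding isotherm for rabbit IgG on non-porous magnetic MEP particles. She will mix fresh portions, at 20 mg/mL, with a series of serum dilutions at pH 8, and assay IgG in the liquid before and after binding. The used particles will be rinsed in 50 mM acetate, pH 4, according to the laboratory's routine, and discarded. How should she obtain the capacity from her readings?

Every reading is taken before the particles meet acetate, and every point uses fresh particles. The result therefore depends on binding alone.

Acetate strength matters when antibody has to be recovered. At about 20 mg/mL particles, a single pH 4 elution with 50 mM can release less than a fifth of bound rabbit antibody, compared with roughly three-quarters, less pure, with 0.5 M. Laboratories differ on this, so those who need the eluate should compare the two on their own material. Here, anything left bound goes into the waste without affecting a measurement, and no such comparison is needed.

The ordinary depletion calculation applies. For each tube, the amount bound per milligram of particles is q = (C₀ − C)V/m, where C₀ and C are the initial and equilibrium IgG concentrations, V is the liquid volume and m is the particle mass. The analyst should keep her procedure as planned, plot q against C, and report the plateau as the binding capacity for this feed.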